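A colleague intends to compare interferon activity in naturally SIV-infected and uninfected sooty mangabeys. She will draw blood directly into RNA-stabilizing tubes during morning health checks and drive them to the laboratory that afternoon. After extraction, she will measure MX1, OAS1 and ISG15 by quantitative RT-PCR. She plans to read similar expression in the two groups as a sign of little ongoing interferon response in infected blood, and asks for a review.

Taking a low interferon readout at face value is the normal practice, and it can mislead when mangabey cells must respond to SIV in culture. There are informal indications that a few hours in transit make their plasmacytoid dendritic cells much less responsive, and that a late brefeldin A block lowers intracellular staining.

Here, however, the blood goes directly into stabilizer, which lyses the cells and preserves the transcripts present at the draw. Nothing is stimulated afterward and no secretion is blocked, so the afternoon drive is harmless within the tubes' storage limits.

She should mix each tube thoroughly, follow the specified holding conditions, and extract both groups in mixed batches. She should then check RNA quality, include no-template and no-reverse-transcriptase controls, normalize to stable reference genes, and report fold differences with confidence intervals. Similar expression with narrow intervals would support her reading. The plan needs no faster transport or timing pilot, and she should proceed as written.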